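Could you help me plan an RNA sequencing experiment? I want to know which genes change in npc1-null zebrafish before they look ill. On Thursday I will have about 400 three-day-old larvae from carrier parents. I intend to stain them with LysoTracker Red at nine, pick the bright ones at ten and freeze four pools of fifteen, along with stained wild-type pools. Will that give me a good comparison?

Every larva absorbs this dye, so at ten your mutants will barely outshine their siblings, and mixed pools would blunt your expression differences. The contrast appears later, as siblings fade and mutants hold their stain.

Rinse three times at ten, then leave everything in dye-free egg water, dark at 28.5°C, until noon. Check that the wild types have dimmed, and collect larvae whose olfactory placodes, just ahead of the eyes, still glow strongly. This timing has had little validation, so genotype some spare picks individually before paying for sequencing.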